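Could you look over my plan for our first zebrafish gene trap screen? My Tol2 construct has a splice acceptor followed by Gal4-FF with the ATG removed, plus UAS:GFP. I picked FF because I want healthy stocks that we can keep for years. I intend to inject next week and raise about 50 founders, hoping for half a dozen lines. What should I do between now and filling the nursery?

Choosing FF for safety is customary, but here it could leave you with no lines. Without an ATG, Gal4 is made only as a fusion at endogenous levels, where FF is probably too weak to detect. Switch to Gal4-VP16, which has shown no obvious toxicity in such fusions. Evidence is limited to one backbone, so compare both in yours. Inject 25 pg of each plasmid with and without 25 pg of transposase mRNA, and image identically on day three. Controls without transposase should be dark. If FF is dimmer, raise only the brightest 20–30% of your VP16 embryos.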